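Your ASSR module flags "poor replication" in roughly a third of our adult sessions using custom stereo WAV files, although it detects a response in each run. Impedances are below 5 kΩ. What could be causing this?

My best bet is that the response phase differs between runs because the custom files aren't consistently synchronized with the recording. Each run can then pass detection while disagreeing with its repeat. Your impedances are fine.

Compare amplitude and phase in a few flagged sessions. Similar amplitudes with different phases point to timing, since just 6 ms is nearly 90 degrees at 40 Hz. Confirm by recording both audio channels alongside the trigger over several restarts. Use the device's native sample rate, a whole number of modulation cycles per epoch and loop, and the same starting phase, with no gaps.

If timing is stable, check that the paired runs used identical files and channel assignments. Diotic and dichotic versions aren't true replicates, and interaural switching can add a harmonic at the ASSR frequency, so compare each file only with itself.

If mainly the amplitude changes, suspect drowsiness, which can roughly halve a 40 Hz response, or muscle activity if the noise floor rises too. Record repeats back to back, with a silent film and good neck support.

If it's still unclear, run a built-in stimulus twice and your file twice in someone previously flagged. Send support those recordings, the WAV and your software version so the flag can be traced to its exact criterion.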